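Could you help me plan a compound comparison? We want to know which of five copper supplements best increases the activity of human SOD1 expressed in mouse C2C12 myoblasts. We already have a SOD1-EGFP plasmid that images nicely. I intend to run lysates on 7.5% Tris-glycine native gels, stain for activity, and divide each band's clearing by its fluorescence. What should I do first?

Reclone into a tdTomato vector, and save EGFP for imaging and denaturing blots. On those gels, SOD1-EGFP runs too near mouse SOD1, which adds clearing without fluorescence. A supplement that activates the host enzyme could then appear to activate your fusion.

The better separation with tdTomato rests on qualitative evidence from one cell line, so test it in your myoblasts. Untransfected and inactive G85R-tdTomato lanes should show no clearing at the fusion positions. Adjust gel percentage or run length until that holds, then calculate your ratio with the host band excluded.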